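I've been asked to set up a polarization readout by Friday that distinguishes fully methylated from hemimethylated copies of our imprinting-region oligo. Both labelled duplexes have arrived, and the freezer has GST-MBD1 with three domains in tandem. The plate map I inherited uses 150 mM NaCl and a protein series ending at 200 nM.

I need to raise both numbers. At 150 mM, I expect essentially no methylation preference from this fusion, probably because nonspecific charge attraction dominates. More salt should reveal the preference but weaken binding, so I'll start at 400 mM NaCl with 1.5 µM protein. I won't rely on competitor DNA, which is untested. Other groups' results are mixed, so I'll check both duplexes from 150 to at least 400 mM, titrating to several micromolar. Where their dissociation constants separate well and the tighter probe nearly saturates, I'll use protein near √(Kweak × Ktight).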